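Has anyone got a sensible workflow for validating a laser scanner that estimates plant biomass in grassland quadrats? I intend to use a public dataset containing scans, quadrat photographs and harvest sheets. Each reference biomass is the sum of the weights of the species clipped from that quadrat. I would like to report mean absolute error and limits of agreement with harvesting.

**Accepted answer:** Go through the species weights before you look at any scanner estimates, even though the dataset is an official release. Flag impossible quadrat totals, extraordinary weights for a single species and entries that don't add up to the stated total. Where the harvest sheets or photographs show a gross error, fix it and redo the sum. A quadrat that the scanner gets badly wrong may only be difficult vegetation, so that alone never warrants an edit.

Going directly to the metrics is risky because a few references can control them. When k out of n are too large by a big amount E, they add roughly kE/n to mean absolute error and kE²/n to the variance that sets your limits. The known case is the food-photo benchmark Nutrition5k, where overstated weights in less than 1% of test dishes make the mass limits up to ten times as wide. Any summed reference obeys the same arithmetic, although how common gross errors are in other datasets isn't established.

Measure the effect in yours by scoring one set of scanner estimates against both the released and the repaired totals. Report mean absolute error and mean difference ± 1.96 SD for each, and state how many quadrats you changed.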